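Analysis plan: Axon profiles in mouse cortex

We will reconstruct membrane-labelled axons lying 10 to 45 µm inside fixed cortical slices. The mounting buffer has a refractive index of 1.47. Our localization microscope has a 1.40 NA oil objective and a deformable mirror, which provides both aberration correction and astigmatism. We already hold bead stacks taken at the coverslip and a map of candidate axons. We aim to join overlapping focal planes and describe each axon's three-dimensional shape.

Each depth will receive its own astigmatism amplitude. With a single preset, residual higher-order spherical aberration would weaken ellipticity and flatten deep planes into slabs that might not join. Recalibrating afterwards would leave the sensitivity lost.

The bead curve of x width minus y width against z will be our target. We will simulate vectorial point spread functions at 5 µm depth intervals, using the path error W = d[√(1.47² − 1.40²ρ²) − √(1.518² − 1.40²ρ²)], where d is depth, ρ is normalized pupil radius and 1.518 is the oil index. After refocusing, we will remove only the modes our mirror corrects. We will add trial amplitudes, fit the spots with our localization software, and tabulate whichever best reproduces the target.

At each site, we will measure depth, pre-correct spherical aberration, optimize on blinking molecules and add the tabulated amplitude. Planes will be merged after drift and focal-shift correction.

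Acceptance requires hollow axons and coincident structures in overlapping planes. Lateral sharpness will not count as evidence for z, and absolute diameters will remain provisional.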